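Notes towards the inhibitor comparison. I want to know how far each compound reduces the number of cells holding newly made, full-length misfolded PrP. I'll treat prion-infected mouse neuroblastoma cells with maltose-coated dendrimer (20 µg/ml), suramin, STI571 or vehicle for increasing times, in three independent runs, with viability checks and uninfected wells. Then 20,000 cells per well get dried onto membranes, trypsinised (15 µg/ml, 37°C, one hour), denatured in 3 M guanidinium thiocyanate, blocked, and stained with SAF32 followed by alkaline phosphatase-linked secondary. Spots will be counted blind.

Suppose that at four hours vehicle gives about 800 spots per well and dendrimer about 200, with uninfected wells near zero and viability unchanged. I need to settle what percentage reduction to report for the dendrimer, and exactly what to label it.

SAF32 binds the N-terminal octarepeats, which proteinase K would remove from misfolded PrP. Could trypsin remove them too? It cuts after lysine and arginine, and the octarepeats contain neither. It can trim the extreme N-terminus, but the repeats should stay attached to the resistant core while normal PrP is digested. The 800 vehicle spots against near-zero uninfected wells confirm that the epitope survives and the signal depends on infection.

These cells trim misfolded PrP within hours of making it, so the older, truncated pool is largely invisible to SAF32. That makes the stain a reasonable marker of recently made, full-length material. Equal cell loading and unchanged viability mean that cell loss does not explain the drop.

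The reduction is (800 − 200)/800, or 75%, with positive cells falling from about 4% to 1% of those plated. I will calculate it against each run's own vehicle and give the mean and spread of the three runs. The label will be "75% reduction versus vehicle at four hours in cells positive for newly made, full-length misfolded PrP (trypsin-resistant, SAF32-reactive)."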